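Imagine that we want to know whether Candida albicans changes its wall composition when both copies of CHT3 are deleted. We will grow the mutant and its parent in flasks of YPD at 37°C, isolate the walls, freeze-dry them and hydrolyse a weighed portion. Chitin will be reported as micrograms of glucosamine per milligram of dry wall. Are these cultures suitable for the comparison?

You may remember that this mutant has a separation defect. In YPD broth, mothers and daughters stay attached, and a whole cluster registers as one colony or one cytometer event. That matters whenever we count particles and call them cells. For such work we would score cells per particle and, if the mutant clustered, try preparing both strains on Winge agar.

Now look at the denominator in today's experiment. It is milligrams of dry wall, and we get it from a balance. A milligram of wall is a milligram whether it came from single cells or from groups of six. We never estimate a cell number, so there is no undercount to carry into our answer and nothing to correct.

The cultures will contain clusters, and they are entirely suitable. Moving to plates would only change the growth condition whose walls we set out to describe. So grow both strains in YPD, process them identically, weigh the dried walls and compare glucosamine per milligram, just as planned.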